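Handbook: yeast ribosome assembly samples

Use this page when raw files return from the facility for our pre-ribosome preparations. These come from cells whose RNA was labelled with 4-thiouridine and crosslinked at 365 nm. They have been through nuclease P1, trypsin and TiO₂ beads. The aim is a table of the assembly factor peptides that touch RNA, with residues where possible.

Most people first enter one phosphate per nucleotide, as P1 digestion predicts. That can exclude the most plentiful crosslinks.

1. Enter +385.9916 Da (4-thio-UMP − H₂S + HPO₃) together with +306.0253 Da, and never trim either. The two-phosphate form can dominate, and no dinucleotide substitutes for it.
2. Try longer adducts and H₂S-retaining or extra-phosphate variants once. Retain only convincing ones, because surplus options invite false matches.
3. Test the whole adduct, phosphate losses, the base (+94.0167 Da) and nothing as remnants, because adducts fragment. Use the set that identifies most spectra at 1% false discovery rate.
4. Accept any residue and at least two missed cleavages, since crosslinks hinder trypsin.
5. Disable protein phosphorylation, but inspect fragments covering serine, threonine and tyrosine, since a phosphopeptide plus monophosphate weighs the same.
6. Treat a matched sample with lambda phosphatase and count phosphopeptides separately. They should fall while the diphosphate holds, placing its extra phosphate on the nucleotide.
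7. Record each adduct's share, because support for the expected ranking is limited.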